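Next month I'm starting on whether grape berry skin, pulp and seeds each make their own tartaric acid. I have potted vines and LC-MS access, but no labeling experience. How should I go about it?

I'd feed labeled ascorbate, the main precursor of grape tartrate, to both separate tissues and whole berries. Separation removes transport, but peeled tissue can lose its metabolites within hours and falsely appear inactive. Grape skin may not, so compare unlabeled tartrate before and after incubation. Use berries two to four weeks after flowering, because synthesis is largely over by veraison. Check now that your vines will be ready.

Buy uniformly labeled 13C ascorbate, which gives tartrate four mass units heavier. The 1-13C version also works, but its signal competes with natural isotope background.

Start with 50 to 100 mg of rinsed skin, pulp or halved seeds from each of four vines. Shake gently at 25 °C in fresh 2 to 5 mM tracer, 20 mM MES at pH 5.5 and 0.2 M mannitol. Feed whole berries tracer in water through the stalk, dissecting only at harvest. Sample both at 0, 6 and 24 hours, including unlabeled and boiled controls.

Rinse, freeze, grind and extract in aqueous 1% formic acid. Using an organic acid column in negative mode, follow tartrate at m/z 149 and 153. Check ascorbate at 175 and 181 too, because a negative result means little without uptake.

Label rising in living isolated tissue, but not boiled controls, shows that it can make tartrate. If a tissue loses its tartrate or deteriorates, rely on whole berries, where early labeling suggests synthesis. Import remains possible, so check L-idonate dehydrogenase expression in each tissue. Follow up with 13C-glucose to test synthesis from sugar. Rehearse without label first, especially scraping pulp off the skin.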